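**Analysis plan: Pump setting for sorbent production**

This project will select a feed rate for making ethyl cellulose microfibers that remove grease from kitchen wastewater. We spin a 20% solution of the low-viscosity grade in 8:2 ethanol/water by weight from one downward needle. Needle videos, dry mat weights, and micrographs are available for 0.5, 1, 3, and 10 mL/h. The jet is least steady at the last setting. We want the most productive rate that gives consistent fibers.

Such records arise when screening ends inside an unstable band, beyond which this solution can spin steadily again, probably because flow outruns tip drying. Ranking only these settings would miss that recovery.

We will therefore add 30, 60, 100, and 150 mL/h in a fume hood, continuing through poor runs. A retracted cone with steady jetting will count as success. At 100–150 mL/h we anticipate porous, bead-free microfibers, more uniform than at 1 mL/h. Because supporting evidence is narrow, we will select the fastest rate that repeat runs and microscopy confirm.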